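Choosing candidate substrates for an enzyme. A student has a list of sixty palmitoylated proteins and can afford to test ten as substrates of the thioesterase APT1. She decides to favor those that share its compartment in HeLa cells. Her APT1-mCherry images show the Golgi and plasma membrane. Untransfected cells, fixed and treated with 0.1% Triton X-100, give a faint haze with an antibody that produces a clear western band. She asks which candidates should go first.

The ranking depends on where the native enzyme resides, and neither image establishes that. A fluorescent protein is about as large as APT1 and appears to drive the Golgi and plasma membrane pattern. Untagged, myc-tagged and endogenous APT1 are mainly mitochondrial. The haze may be pure background, since ordinary staining can miss endogenous APT1 altogether. A masked epitope is the likely reason, so the remedy is to replace permeabilization with denaturing antigen retrieval.

1. Fix cells on glass in 3% paraformaldehyde for 20 minutes at 37°C.
2. Rinse three times in PBS, quench for 10 minutes in 50 mm ammonium chloride solution (50 millimolar), and rinse three times again.
3. Immerse for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0. Room temperature is a reasonable choice.
4. Heat the plate at 95°C for 5 minutes with the coverslips submerged.
5. Cool, then remove the SDS with at least three PBS washes.
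6. Block overnight in PBS containing 0.5% BSA, preferably at 4°C.
7. Incubate with primary and then secondary antibody, each for 30 minutes at room temperature and each followed by three washes.

Laboratories have had mixed success, so the student should also run a 5-minute 0.1% Triton treatment and include knockout cells in both conditions. The trustworthy signal is the one that the knockout lacks. She should confirm that cells, organelle shapes, TOM20 and GM130 survive, using compatible antibody hosts for co-staining.

As an independent check, APT1 should enrich with TOM20 in gradient-purified mitochondria depleted of tubulin and GM130. Equal protein loading shows enrichment but does not give the mitochondrial share of the total.

If these checks agree, mitochondrial candidates go first. Candidates exposed to the cytosol remain possible, because harsh treatment may extract soluble APT1.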